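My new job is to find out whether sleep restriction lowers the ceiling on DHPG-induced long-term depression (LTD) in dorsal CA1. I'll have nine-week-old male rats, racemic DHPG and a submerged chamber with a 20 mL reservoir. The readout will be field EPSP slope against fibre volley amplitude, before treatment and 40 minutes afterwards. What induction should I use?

Drifting fibre recruitment could pass for LTD, but plotting against the volley already controls for that.

What I have to justify is calling any response a ceiling. If the stimulus is only partway up its range, a group that needs more of it looks like a group that can do less. Receptor saturation in another assay can't tell me where my own readout levels off.

The usual 100 µM gives only about half-maximal LTD in adult rat CA1, with a dorsal EC50 around 120 µM. Why it takes so much is unknown. A modest rightward shift after sleep restriction could therefore have me reporting a lower ceiling that doesn't exist.

I need about 1 mM for ten minutes, so 3.7 mg per reservoir, freshly dissolved and pH checked. Both groups also get slices at 3 mM, and at vehicle, 10, 30, 100 and 300 µM for the fit. I'll test the top doses against combined mGlu1 and mGlu5 antagonists, and compare ceilings only if 1 and 3 mM match within each group.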